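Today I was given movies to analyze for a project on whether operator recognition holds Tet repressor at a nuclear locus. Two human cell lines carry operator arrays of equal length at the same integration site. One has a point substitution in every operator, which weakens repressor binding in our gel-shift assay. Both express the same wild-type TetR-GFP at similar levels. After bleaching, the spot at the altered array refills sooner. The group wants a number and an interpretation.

A point mutation with faster recovery makes me ask whether the protein has lost a second contact. That happens when an amino acid change damages more than its intended site. Influenza PB2 F363A, for example, still forms trimers but loses most RNA polymerase II association and moves some fourfold faster. F404A keeps that association and normal mobility, though its contested cap defect has to be verified locally.

Here, however, the substitution is in the DNA. The repressor is identical in both lines, so all its surfaces for binding other proteins are intact. Our gel shift already confirms the intended binding defect. I have no reason to add partner pulldowns, and I can analyze the movies as usual.

For each cell, I will subtract background from the array and reference signals, take their ratio and normalize it to the prebleach mean. I will then compare half-recovery times between lines, showing the spread across cells and imaging days. I will report their ratio and read the faster exchange as evidence that operator recognition helps retain the repressor at this locus.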